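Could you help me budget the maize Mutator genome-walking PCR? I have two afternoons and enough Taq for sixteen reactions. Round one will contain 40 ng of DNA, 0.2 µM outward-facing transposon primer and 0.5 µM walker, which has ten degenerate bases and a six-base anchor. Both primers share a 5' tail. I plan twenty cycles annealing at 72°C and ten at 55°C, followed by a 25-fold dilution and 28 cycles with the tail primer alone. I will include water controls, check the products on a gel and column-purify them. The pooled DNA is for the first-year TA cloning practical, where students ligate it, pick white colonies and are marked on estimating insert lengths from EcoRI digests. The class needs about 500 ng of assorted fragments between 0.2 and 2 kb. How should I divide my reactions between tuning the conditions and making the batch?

Your second round will amplify anything with the tail at both ends. During the 55°C cycles the walker can prime at many places in the maize genome, so I would expect plenty of products with walker at each end and no Mutator sequence at all. That would be a serious problem if you were mapping insertions. Your students, though, are measuring insert lengths, and an anonymous piece of maize DNA ligates and runs on a gel just as a true flank does. There is no reason to spend Taq on improving specificity.

What you need is a reasonable size range, clonable ends and enough DNA. Short products often take over a PCR, but yours have complementary ends, so the shortest tend to fold into hairpins that compete with the tail primer. That works in your favour, and an extension of about two minutes should cover the upper end. Your gel and water control will show whether you have mostly primer artefacts. Taq supplies the A overhangs, and the column removes leftover primers. Some inserts will contain an EcoRI site, but that just means adding up the insert bands.

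Yield is unlikely to limit you either. A decent 50 µl second round should give a few hundred nanograms or more after purification, so a handful of tubes ought to cover the class. And because you dilute round one 25-fold, a single successful tube provides all the template you need. The batch can therefore come from the very material you tested, at the same reaction volume.

I am fairly confident this will work without tuning. On the first afternoon, take one DNA reaction and one water control through both rounds as written, which uses four reactions, and look for a smear or mixed bands across roughly 0.2 to 2 kb. On the second, run five more second-round reactions from the same dilution with one water control, then check, pool, purify and measure the DNA. That uses ten reactions and leaves six spare.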